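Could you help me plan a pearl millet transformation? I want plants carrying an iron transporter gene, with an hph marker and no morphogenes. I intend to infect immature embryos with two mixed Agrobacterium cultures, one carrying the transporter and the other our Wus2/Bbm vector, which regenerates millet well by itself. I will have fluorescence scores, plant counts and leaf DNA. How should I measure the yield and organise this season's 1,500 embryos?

The plants you want arise when a cell receives only the trait and is stimulated by neighbours that received the morphogenes. Using your vector alone never tests that helper role. In sorghum RTx430, an Axig1:Wus2 vector that works alone can give no trait plants as a helper, though evidence is thin. The helper pGL190, with PLTP driving Wus2 and Bbm, works there. Neither result is established in millet, so run a comparison first. The conditions below come from sorghum and also need checking in your material.

1. Divide one embryo batch among four treatments: trait plus your vector, trait plus pGL190, and controls receiving trait or helper culture alone, with the fourth portion subdivided to cover each helper. Sharing a batch keeps embryo quality from deciding the result.
2. Use thymidine-auxotrophic LBA4404 with an accessory virulence plasmid. Suspend each culture to OD550 0.7 with 200 µM acetosyringone and 0.005% Silwet. Mix nine parts trait to one part helper.
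3. Infect 1.5–2 mm embryos for five minutes. Co-cultivate for seven days in darkness at 24°C, then rest for seven.
4. Mature on 20 mg/L hygromycin and root without selection, recording each plant's source embryo.
5. Run PCR for the transporter, hph and Bbm. Discard escapes and morphogene carriers.
6. Distinguish plants from the same embryo by adaptor-ligation PCR, using wild-type DNA to identify background bands. Plant counts can more than double the apparent yield.
7. For each mixture, divide independent, morphogene-free trait events by embryos infected. Fluorescence in the first days tells you only that DNA arrived.

Keep your vector if it matches pGL190, and switch if only pGL190 works. If neither works, examine delivery, selection, embryos and the transporter construct before blaming a promoter. Hold back the main infection until one mixture gives clean events, then size it from that rate.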